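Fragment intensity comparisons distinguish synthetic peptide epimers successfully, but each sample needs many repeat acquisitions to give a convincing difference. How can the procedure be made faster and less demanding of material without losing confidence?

The biggest saving usually comes from making the difference larger, because the number of repeats needed falls roughly with the square of the effect size. Doubling the difference relative to the noise cuts the repeats about fourfold. Using standards, screen each abundant charge state at five or six collision energies, concentrating on those that leave some precursor intact. Include the higher charges, because in a long peptide a lower one can give a full fragment ladder with little contrast between epimers. Keep the condition with the best separation relative to replicate scatter, even if another gives more signal.

Next, replace whole-spectrum comparison with three to five ratios of strong fragments that change in opposite directions, since uninformative peaks mostly add noise. For a central site in a long peptide, try doubly charged y ions from cleavage one or two bonds C-terminal to the D-residue, though the best markers depend on sequence. Analyse log ratios, and fix the choice before testing independent samples so you aren't selecting chance differences.

Then find out what limits precision by plotting scatter against the number of scans averaged. While it falls with the square root of that number, more ions will help, so use targeted acquisition and enough fill time to reach a constant ion target. Once it levels off, drift dominates and further scans waste sample. Alternate short sample and reference acquisitions at matched concentration instead. On an Orbitrap, 15,000 to 30,000 resolution saves time if the diagnostic ions remain resolved.

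To save material, use static nanospray, where 2 µL at 1 µM consumes just 2 pmol and gives many minutes of signal. For unattended batches or salty samples, short targeted LC runs are better, with fragment intensities summed across each peak.

Scans within one spray aren't independent replicates, so keep about three separate loadings per sample. Establish the decision threshold from repeated comparisons of the same material on different days, then check it on blinded samples, including the lowest epimer level you need to detect. Reserve additional runs for a predefined borderline zone.

If the difference remains small, try metal adducts, electron-based or radical-directed fragmentation, or ion mobility where available. For long peptides, digesting to a shorter piece often gives a clean chromatographic separation that makes the repeats unnecessary.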